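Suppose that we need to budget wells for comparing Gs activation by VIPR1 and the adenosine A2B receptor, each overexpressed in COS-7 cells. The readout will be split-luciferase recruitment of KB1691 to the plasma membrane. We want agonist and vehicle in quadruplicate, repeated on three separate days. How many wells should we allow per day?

Sixteen seems enough, provided that the sensor identifies only its target in this unfamiliar setting. Markers are often more widely shared than their validation suggests, and replication cannot remove the resulting excess. Mouse abdominal macrophages, for example, are overcounted by CD115 staining because apparent dendritic cells carry it too.

Both receptors also activate Gq/11 in HEK293 cells. If they do so in COS-7, a difference in Gq/11 could pass for a difference in Gs.

Allow 32 wells. KB1691, like Nb37, can report Gq/11 activation, so run every condition with both 1 µM YM-254890, which inhibits Gq/11, and 0.1% DMSO. Schedule 30 minutes of pretreatment and retain the inhibitor during reading. The paired traces should reveal any Gq/11 contribution. Compare the receptors using their vehicle-corrected responses with inhibitor.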